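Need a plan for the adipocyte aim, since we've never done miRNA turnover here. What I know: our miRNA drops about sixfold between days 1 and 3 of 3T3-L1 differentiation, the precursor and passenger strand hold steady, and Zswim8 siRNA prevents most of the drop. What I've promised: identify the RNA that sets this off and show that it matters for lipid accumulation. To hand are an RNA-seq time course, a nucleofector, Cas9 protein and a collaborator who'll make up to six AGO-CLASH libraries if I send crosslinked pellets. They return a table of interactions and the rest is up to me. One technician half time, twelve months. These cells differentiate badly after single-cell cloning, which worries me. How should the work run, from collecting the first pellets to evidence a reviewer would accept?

I'd use CLASH to nominate triggers, then delete their sites in Cas9 pools, avoiding cloning entirely.

In months 1 to 3, collect day 2 cells with control or Zswim8 siRNA, in triplicate, since knockdown should preserve trigger complexes. Start with about five 15 cm dishes each, confirming input with your collaborator. Crosslink on ice at 254 nm, 400 mJ/cm², and verify miRNA rescue before shipping. Optimise nucleofection meanwhile.

In months 4 and 5, filter the full table for a perfect seed match, at most seven central mismatches, six or more consecutive 3' pairs and conservation of both paired segments. Rank by binding energy of the miRNA's 3' region alone, since read counts can favour ordinary targets. This may not hold everywhere, so check that known triggers such as Cyrano for miR-7 rank well. Shortlist six sites, with enrichment on knockdown and induction in your time course as support. If nothing convinces, search induced transcripts computationally.

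In months 6 to 8, screen by siRNA, then delete the best sites in low-passage preadipocytes using two independent guide pairs. Aim for over 80% editing, and genotype again after differentiation. The miRNA should persist, with precursor and passenger unchanged. If Zswim8 siRNA raises it further, suspect unedited cells or a second trigger.

Spend the remainder measuring Oil Red O, triglyceride per DNA, Pparg and Adipoq in three independent differentiations against pools cut at a neutral locus. The decisive experiment is reversing the lipid phenotype with a miRNA inhibitor, because deletion could also affect the host gene. Finally, show that expressing the wild-type site, but not a 3' pairing mutant, restores decay.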